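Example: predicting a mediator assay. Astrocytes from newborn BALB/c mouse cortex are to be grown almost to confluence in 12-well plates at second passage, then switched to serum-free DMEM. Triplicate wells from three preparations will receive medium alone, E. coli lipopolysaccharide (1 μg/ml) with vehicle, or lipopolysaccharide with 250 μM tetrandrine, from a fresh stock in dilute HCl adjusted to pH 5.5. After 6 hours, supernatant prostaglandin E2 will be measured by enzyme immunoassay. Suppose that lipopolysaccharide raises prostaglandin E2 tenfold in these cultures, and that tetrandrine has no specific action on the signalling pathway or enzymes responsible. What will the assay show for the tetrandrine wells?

With no specific action on the pathway, tetrandrine might be expected to leave the tenfold rise intact. That requires the cells to remain functional for the several hours needed to induce cyclooxygenase-2 and release prostaglandin E2.

Tetrandrine is a lipophilic weak base that accumulates in lysosomes and partitions into membranes. It commonly injures cultured cells at a few tens of micromolar over a day or so. The proposed 250 μM, about 155 μg/ml, is roughly ten times that, and there is no serum protein to bind any of it. Six hours is a short exposure, but at this concentration lysosomal, mitochondrial and membrane damage is likely to begin early enough to curtail new enzyme synthesis. Injured cells may release some arachidonate, but without induced enzyme this is unlikely to replace the lost production.

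Solubility is a second concern, since drug dissolved at pH 5.5 may partly precipitate in neutral medium. Rescuing the cells would require the dissolved concentration to fall to around ten micromolar or less, and any precipitate would replenish drug as the cells take it up, so this is unlikely to protect them. The acid vehicle itself should be absorbed by the medium's buffer and is matched in the control.

The tetrandrine wells will most likely contain much less prostaglandin E2 than the lipopolysaccharide and vehicle wells, possibly near the unstimulated level, because the astrocytes are damaged or dead. This would look like strong anti-inflammatory activity despite the absence of any specific effect. Viability should be measured in matched wells at six hours, using ATP content or lactate dehydrogenase release together with inspection for detachment and crystals. A series from about 0.3 to 30 μM should then be tested, with suppression interpreted only at concentrations that leave the cells healthy.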